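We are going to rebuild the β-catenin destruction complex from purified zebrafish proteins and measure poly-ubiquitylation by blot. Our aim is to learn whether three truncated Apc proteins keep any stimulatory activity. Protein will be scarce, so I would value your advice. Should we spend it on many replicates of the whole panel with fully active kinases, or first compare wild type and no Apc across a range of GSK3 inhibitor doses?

Replicating the panel with fully active kinases is the customary choice, but replicates cannot enlarge a small gap between the controls. In the purified human complex, that gap is narrow enough for partly active truncations to look inactive, and partial GSK3 inhibition widens wild-type stimulation to around sixfold. For zebrafish proteins, both the problem and the remedy need checking, so take your second option.

Set up wild-type Apc and no Apc with vehicle and a CHIR-99021 dilution series. Centre it on the human setting of 5 µM, which goes with 5 mM ATP and 150 nM AXIN1-kinase complex. Use the ATP and kinase levels intended for your panel, because the inhibitor competes with ATP and the useful dose can shift. Take samples at about 2, 5, 15 and 30 minutes. Calculate the poly-ubiquitylated fraction in each lane, then divide the wild-type value by its no-Apc partner.

If vehicle already gives a wide separation, run the panel uninhibited. If the separation is narrow and the drug widens it, put the best dose in every reaction you compare.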